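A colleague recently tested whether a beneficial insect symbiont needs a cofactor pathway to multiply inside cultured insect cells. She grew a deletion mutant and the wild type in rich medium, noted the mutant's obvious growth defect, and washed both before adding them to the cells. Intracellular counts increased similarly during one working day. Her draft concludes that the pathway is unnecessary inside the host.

Comparing washed cultures over a few hours is the usual first choice, but it can miss a real requirement. Bacteria retain reusable cofactor, and a pool too small for rich medium may support several intracellular divisions. At present she can say only that no defect appeared with this preculture and duration.

The essential revision is to deplete the bacteria beforehand. She should establish the mutant's requirement in defined medium, then select a cofactor concentration that reduces yield while keeping it alive. Both strains should be grown with that amount and with an excess, and every inoculum assayed with and without cofactor restored. Rescue may take far more than preculture does, so it needs its own titration. She should sample for longer and calculate doublings as log2(final count/count after entry), recording entry separately.

A defect unique to the depleted mutant that disappears on supplementation would implicate carryover. Unsuccessful rescue could reflect starvation injury, poor delivery, or a role for a pathway intermediate. Evidence for carryover is indirect and limited, so her own controls must settle it.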